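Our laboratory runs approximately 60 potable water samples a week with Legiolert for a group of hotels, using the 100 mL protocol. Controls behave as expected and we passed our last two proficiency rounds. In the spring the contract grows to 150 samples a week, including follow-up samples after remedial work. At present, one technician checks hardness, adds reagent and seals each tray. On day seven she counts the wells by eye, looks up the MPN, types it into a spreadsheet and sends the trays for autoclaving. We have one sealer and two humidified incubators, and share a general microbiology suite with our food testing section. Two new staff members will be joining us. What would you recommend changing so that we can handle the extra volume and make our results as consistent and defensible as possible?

The main change I'd make is to confirm positive trays before reporting or autoclaving them. Other bacteria can cause repeated false positives at one outlet even when controls pass. Isolates also let you compare strains after remediation.

1. Refrigerate positives pending review. Subculture randomly chosen large and small positive wells from each onto BCYE with and without cysteine in a biosafety cabinet, away from food work, then confirm by PCR or serogrouping and freeze isolates. If any fail, test the rest and recalculate from confirmed wells, or report the tray as unquantifiable. Consider fewer checks at stable outlets that consistently confirm.
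2. Allow incubator space for about 200 trays, map temperatures fully loaded, and arrange a backup sealer.
3. Barcode samples, photograph trays and calculate MPNs automatically.
4. Qualify both newcomers on blind samples, and have a second person read borderline trays plus 10% of the rest.
5. For remedial samples, check thiosulfate neutralization and add a dilution where high counts are likely.

State on reports that Legiolert targets only L. pneumophila, and offer ISO 11731 culture when other species matter.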